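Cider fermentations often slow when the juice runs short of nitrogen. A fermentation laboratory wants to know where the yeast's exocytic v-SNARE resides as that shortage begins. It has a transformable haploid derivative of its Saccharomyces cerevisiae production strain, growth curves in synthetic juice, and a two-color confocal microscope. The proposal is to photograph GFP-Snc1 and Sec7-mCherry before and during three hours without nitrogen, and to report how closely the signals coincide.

An overlap score depends on three things: where the v-SNARE is, whether the tagged protein represents it, and whether the marker remains on its compartment. To learn the first, the other two must be secured.

Green light comes only from the tagged paralog, and yeast has two, Snc1 and Snc2. At low expression in acetate starvation, Snc1 is diffuse in nearly all cells while Snc2 brightly labels a remodeled trans-Golgi network. A featureless Snc1 image therefore cannot establish that compartments lack the v-SNARE. Tandem GFP does not rescue it, and overexpression changes the pattern being measured.

Red light outlines the Golgi only while the marker is bound there. Acetate starvation lowers Golgi PI4P and releases some peripheral proteins. Sec7 is peripheral, so it needs validation against a protein that spans the membrane.

These behaviors are known from one background in 2% potassium acetate, and cider yeast without nitrogen may differ. The procedure must therefore include a comparison.

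1. Build matched SNC2 and SNC1 strains, each with one N-terminal GFP at the gene's own locus under the SED5 promoter, which only approximates native expression.
2. Add three mCherry copies to the C-terminus of the integral protein Drs2 in both. N-terminally tagged Tlg2 is an alternative for the early trans-Golgi network.
3. Inspect growing cells, looking for mostly internal Snc2 and around five marker puncta.
4. Shift cells into nitrogen-free juice, with a parallel sample in 2% potassium acetate as a reference.
5. Early and late in the shift, acquire whole-cell stacks about every ten seconds, because overlap changes as compartments mature.
6. For each channel, divide the number of cells with foci by the number examined.
7. Where both channels show foci, calculate their Pearson correlation within each cell to test the overlap directly.

Use Snc2 if it alone stays punctate, and report both paralogs if both do.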